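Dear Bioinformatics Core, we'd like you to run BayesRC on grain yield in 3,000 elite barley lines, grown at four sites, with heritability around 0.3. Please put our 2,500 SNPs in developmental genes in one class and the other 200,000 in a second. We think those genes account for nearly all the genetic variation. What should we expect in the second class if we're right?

Dear colleagues, your design sets a few favoured predictors against eighty times as many others, some carrying nearly the same information. A model can seldom locate a small effect precisely under those conditions, and its uncertain placements have many more chances to land in the large group.

Elite barley has long linkage blocks, so markers well away from your genes may serve in their place. The second class could look busy even if you are right, and enrichment would then be underestimated.

We can't yet give you a number. For simulated cattle traits with 4,000 causal variants, all inside the annotation, the outside count can run from roughly 200 to 3,000, mostly tiny. We suspect leakage in barley too, but thousands of small effects could also include loci that your genes miss.

We propose simulating yields on your 3,000 lines at heritability 0.3, with causal variants confined to your class, and refitting replicates. That should supply the expectation you want. We'll then relocate increasing fractions to the second class, and send you every scenario whose counts by class and component match the real analysis.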